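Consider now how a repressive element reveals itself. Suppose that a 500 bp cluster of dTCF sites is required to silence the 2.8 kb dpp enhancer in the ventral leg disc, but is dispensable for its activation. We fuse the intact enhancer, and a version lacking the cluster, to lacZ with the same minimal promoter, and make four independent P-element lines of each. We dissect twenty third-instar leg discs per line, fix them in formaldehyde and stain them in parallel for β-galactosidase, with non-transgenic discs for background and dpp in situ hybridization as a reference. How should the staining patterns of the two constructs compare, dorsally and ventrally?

Your comparison depends on whether anything besides the deletion could create or hide ventral staining. The P-element brings each reporter under the influence of neighbouring chromatin and enhancers, which can change its strength or add patches of expression. To mislead you, though, independent insertions would have to produce the same ventral stripe with one construct and not the other. With four lines each, that is very unlikely, and a position effect should appear as an odd line. The minimal promoter and vector sequences are shared.

As for handling, formaldehyde can reduce β-galactosidase activity or mask epitopes, but it acts on both halves of a thin disc, and the dorsal stripe shows that detection worked. Dissection damage comes too shortly before fixation to induce appreciable reporter, while permeabilization and washing won't move fixed protein across the disc. Endogenous galactosidase or nonspecific staining will show in your non-transgenic discs. The reporter protein itself is stable, so its stripe may be somewhat broader than the dpp RNA pattern, but that applies to both constructs and would not erase a strong dorsal–ventral difference.

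You should see both constructs stain a similar dorsal stripe just anterior to the compartment boundary, allowing for differences in intensity between lines. The intact enhancer should be weak or silent ventrally, resembling the dpp in situ. The deletion should extend the stripe through the ventral, Wingless-exposed region, probably approaching dorsal intensity. It should remain a stripe along the boundary, because activation still depends on Hedgehog, and endogenous dpp RNA should stay dorsally biased in both sets.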